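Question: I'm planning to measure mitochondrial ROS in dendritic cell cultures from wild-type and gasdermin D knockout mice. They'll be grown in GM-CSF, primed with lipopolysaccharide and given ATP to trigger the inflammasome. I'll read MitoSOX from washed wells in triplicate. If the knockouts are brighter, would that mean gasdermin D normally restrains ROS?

Best answer: The gene you're deleting also helps decide which cells last until the measurement. Whenever death silences a readout, survivors can look like the strongest responders simply because they can still report. Fly geneticists meet this after long pulses of induced cell killing: a stress reporter marks survivors and fades in dying cells, probably depleted by death itself.

Your knockouts are the likely survivors. If wild-type cells rupture, their wells could be dimmer even though each cell made more ROS, and you'd have the biology backwards.

That's a suspicion borrowed from infected macrophages, so test it in your cultures. Set up both genotypes, with unstimulated controls, plus and minus 5 mM glycine. Glycine separates pore activity, which continues, from rupture, which it suppresses. Add it an hour before ATP and never wash it out. Before interpreting fluorescence, establish that it makes lactate dehydrogenase release similar across genotypes. If the knockout advantage then disappears, lysis probably explained it. If wild types become the brighter group, you have evidence that gasdermin D promotes ROS.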